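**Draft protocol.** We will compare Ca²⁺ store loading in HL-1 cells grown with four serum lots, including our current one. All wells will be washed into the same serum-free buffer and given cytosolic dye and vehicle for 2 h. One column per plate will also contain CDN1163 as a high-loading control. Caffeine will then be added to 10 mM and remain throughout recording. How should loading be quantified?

**Comments.** Serum esterases could cleave the dye unevenly, but loading in a shared serum-free buffer removes that worry.

Be careful with the label "high-loading control". It invites us to treat a drug's response as a pure sample of one property, although drugs can also change how quickly a signal disappears. Scaling areas to a prolonged response would make every serum lot look poor.

This applies to CDN1163. Its taller peak comes with a dose-dependent rise in half-decay, from roughly 3 s up to 50 s, against 3–5 s for other SERCA activators. Slower Na⁺/Ca²⁺ exchange is a possible explanation. Please add these steps:

1. Record 10 s of baseline, then read at least every 2 s for two to three minutes.
2. Express peak minus baseline as a percentage of the same plate's current-lot vehicle wells.
3. Time the fall to half amplitude in every well, giving a lower bound if it is never reached.
4. Mark clear slowing as confounded, starting with twice the vehicle value as an unvalidated threshold.
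5. Use CDN1163 solely to confirm responsiveness, never as 100% loading.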